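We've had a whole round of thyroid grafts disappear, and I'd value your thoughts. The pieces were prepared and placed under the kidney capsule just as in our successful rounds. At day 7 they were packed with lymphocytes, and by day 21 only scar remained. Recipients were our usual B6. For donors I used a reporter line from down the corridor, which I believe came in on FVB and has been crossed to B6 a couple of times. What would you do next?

I'd repeat with donors that match the recipients, because this looks like classic allograft rejection. FVB is H-2q and B6 is H-2b, and after two crosses a donor can easily still carry H-2q. Even those that don't will carry enough minor antigens to be rejected.

First get the breeding records and stain blood from the donor line for H-2Kq and H-2Kb by flow. Finding H-2q would all but settle it, while a SNP panel will show how much FVB remains. CD3 staining of your day 7 sections would support rejection, but won't identify the antigen.

Then graft four or five B6 mice each with wild-type B6 thyroid, reporter thyroid or thyroid from the line's reporter-negative littermates, and examine them at day 21. If only B6 survives, the background is responsible. If the negative littermates' grafts survive too, suspect the reporter, since GFP and luciferase can be immunogenic. If everything fails, check your medium and preparation for contamination.

The quickest lasting fix is a reporter established on B6, piloted for a month first. If you need this particular line, use NSG recipients, or B6 × FVB F1s if you need intact immunity. F1s accept both backgrounds but can still respond to the reporter. Backcrossing properly takes about ten generations, or five with marker selection.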